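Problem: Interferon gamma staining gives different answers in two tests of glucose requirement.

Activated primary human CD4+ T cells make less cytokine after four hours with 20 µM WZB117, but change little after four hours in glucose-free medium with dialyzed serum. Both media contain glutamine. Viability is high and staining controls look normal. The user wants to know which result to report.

Likely cause: The drug may be restricting respiration. In this cell type, oxygen consumption (OCR) can decline at 1 µM, far below the roughly 100 µM that abolishes glycolysis. Cells merely deprived of glucose can still oxidize glutamine. Published experience is inconsistent, so confirm the diagnosis locally.

Diagnosis: Measure baseline OCR and acidification without glucose, keeping glutamine present. Apply vehicle or 1, 5, 12.5, 25, 50 and 100 µM to separate wells for 25 minutes. Divide final OCR by baseline, then by the corresponding vehicle ratio. Values clearly below one reveal an effect unrelated to glucose entry. Now add 1 g/L glucose, followed by 4.5 g/L 2-deoxyglucose to confirm glycolytic acidification. Divide the treated acidification rise by the vehicle rise and subtract from one to obtain inhibition.

Remedy: Use only a concentration that strongly inhibits glycolysis and spares respiration and viability across donors under your culture conditions. Simply reducing the dose is unlikely to achieve this. If none works, report WZB117 as affecting both pathways and rely on withdrawal with an add-back control.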